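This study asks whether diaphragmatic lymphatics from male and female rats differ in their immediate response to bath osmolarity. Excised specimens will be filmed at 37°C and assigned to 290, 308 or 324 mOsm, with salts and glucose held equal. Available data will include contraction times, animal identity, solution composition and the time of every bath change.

**Eligible solutions.** Only mannitol-adjusted baths will enter the analysis. Sorbitol may seem interchangeable, but substituting it for glucose lowers frequency by roughly a fifth to a half within 10 minutes, depending on dose, at unchanged osmolarity. An apparent sex difference could then reflect sensitivity to sorbitol, even when expressed as a percentage of baseline.

The shared base will contain, in mM, 119 NaCl, 5 KCl, 25 HEPES, 2 CaCl₂, 2 MgCl₂ and 16.5 glucose, at pH 7.4. The three targets require 1, 16.5 and 33 mM mannitol, respectively, subject to osmometer confirmation.

**Preliminary checks.** Because excess glucose can inhibit contractions, each planned concentration will first be compared with about 5 mM. Any suppressive level will be lowered and the revised solutions validated. In both sexes, vessels will then receive 5 minutes of glucose-only solution and 20 minutes of mannitol control at matched osmolarity. The interval over which they agree with unswitched vessels defines the usable window.

**Exposure limit.** That window is expected to last about 20 minutes from first contact with mannitol. Equilibration will take place in non-suppressive glucose-only solution to preserve it. Each specimen will provide a 5-minute mannitol baseline and one test period of up to 15 minutes. Data beyond the window will be excluded using the bath log.

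**Outcomes.** Frequency will be counted in one-minute bins, expressed relative to baseline and compared with same-sex mannitol controls at matching times. The peak change and the mean of the last two minutes will be reported separately, since a lone 10-minute value can miss both early acceleration and later slowing at 290 mOsm. Each outcome will be tested for a sex-by-osmolarity interaction, with animal as a random effect.

**Limits.** Slowing at 324 mOsm will be tested rather than assumed, as it varies among laboratories. A direct contribution from the highest mannitol dose cannot be ruled out.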